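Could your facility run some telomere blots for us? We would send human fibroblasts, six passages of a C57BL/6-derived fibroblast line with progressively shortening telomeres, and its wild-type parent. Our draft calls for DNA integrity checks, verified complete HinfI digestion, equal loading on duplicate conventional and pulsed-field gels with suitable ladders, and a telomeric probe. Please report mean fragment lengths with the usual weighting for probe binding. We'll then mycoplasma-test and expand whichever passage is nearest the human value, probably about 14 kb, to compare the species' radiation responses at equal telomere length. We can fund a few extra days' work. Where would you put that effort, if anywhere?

Degradation, partial digestion and compression of long fragments are all covered by the integrity checks, verified digests and paired gel systems. Weighting deals with longer tracts binding more probe. I would expect good mean fragment lengths from this, and more replicate blots would add little.

What I hesitate over is whether 14 kb of mouse fragment contains as much telomere as 14 kb of human fragment. HinfI cuts at the last available site before the repeats, so each fragment includes some subtelomeric and variant sequence. In human cells that commonly amounts to a few kilobases. Mouse chromosome ends have different adjacent sequences and restriction sites, and I have no grounds for assuming the same contribution.

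Within the mouse series, that extra length should stay roughly constant, so the blots will rank the passages properly. Between species it does not cancel. A difference of a few kilobases would be a substantial fraction of 14 kb and could select the wrong passage, leaving a telomere length effect to be read as a species difference in radiation response. The wild-type parent cannot reveal this because it shares the mouse flanking sequences, and both gel types measure the same fragments.

Additional enzymes might trim the flanks without showing how much remains. Quantitative FISH avoids them, but gives relative intensities that need calibration. Telomere-targeted long-read sequencing shows where the repeat tract begins and measures it directly, using the same high molecular weight DNA prepared for the blots. It also shows the short end of the distribution, which can matter for damage responses.

I would put the extra days into that sequencing, on the human fibroblasts and three mouse passages spanning the apparent match, before expanding anything. Subtracting tract length from blot length would estimate the offset for each species. If the offsets agree within measurement error, keep the passage the blots selected. If they differ, correct all six mouse values and expand the passage whose repeat tract is nearest the human one, even though its fragments match less well.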